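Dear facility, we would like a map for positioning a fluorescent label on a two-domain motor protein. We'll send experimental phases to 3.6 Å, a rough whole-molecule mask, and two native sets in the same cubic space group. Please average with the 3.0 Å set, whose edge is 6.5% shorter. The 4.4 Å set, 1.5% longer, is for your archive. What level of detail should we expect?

Dear colleagues, your request relies on one superposition holding across a substantial squeeze of the lattice. A molecule made of linked pieces can bend under those conditions. Once it does, aligning one piece displaces another, and the average loses detail however good the data are.

Your chosen cell is about 18% smaller by volume, so the map could be uninterpretable, leaving you no basis for choosing a site. Domain motion is the probable cause of such outcomes, although evidence is limited and no percentage marks a safe boundary.

We suggest starting with the set you meant to archive, because closeness of cell matters most at this stage. We would remake the mask around tentative helices and average with its amplitudes and sigmas, refining from a near-identity operator. If that works, expect recognisable folds and rough homologue docking, perhaps with one poor domain. Side chains are unlikely. To identify a residue for labelling, we would then place each domain's improved density independently in the 3.0 Å data by molecular replacement, and phase from the combined solutions.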